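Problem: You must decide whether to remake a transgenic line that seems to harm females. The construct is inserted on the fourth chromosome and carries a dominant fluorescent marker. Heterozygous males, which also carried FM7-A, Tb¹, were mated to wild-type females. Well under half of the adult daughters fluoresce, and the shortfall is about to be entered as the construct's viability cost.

Action: Keep the line and retest it using fluorescent sons, which have a normal X, as fathers. Score each sex separately. One half was an unsafe expectation because FM7-A is a translocation whose X tip and rDNA ride on an unmarked fourth chromosome. Balancer males need that chromosome to live, so it was the homolog opposite your insertion. Daughters inheriting the insertion therefore normally lacked one X tip, which can lower survival, and unequal segregation might reduce their numbers further. Consider remaking the line only if the deficit persists without either translocation piece.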